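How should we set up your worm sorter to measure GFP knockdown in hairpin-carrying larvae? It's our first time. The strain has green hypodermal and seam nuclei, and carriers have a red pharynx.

Run carriers and their non-red siblings together, using red to classify them and green as the readout. On a COPAS-type instrument, use the 250 µm flow cell if available, 488 nm excitation with a roughly 510 nm filter for GFP, and 561 nm excitation for red.

Synchronize the worms and measure at one stage, ideally L4. Wash them well in M9 with 0.01% Triton X-100, dilute to about one per microliter, and aim for 10 to 20 events per second. Gate on time of flight and extinction to exclude debris and clumps.

Run nonfluorescent worms for background, then the parent reporter strain, setting green gain so the brightest animals stay below saturation. Keep those settings throughout. Gate carriers on red peak height, which suits a small bright pharynx, and dispense about twenty onto a slide to confirm. A line with the red marker and an unrelated hairpin checks for bleed-through and nonspecific silencing.

Collect at least 500 animals per group on each of three days, ideally from two or three lines. Compare background-subtracted median integrated green within the same narrow size window, since carriers may grow more slowly.

The sorter won't reliably separate seam from hypodermal signal, so complete silencing in one tissue will look partial. A hypodermal hairpin can leave the seam bright despite systemic RNAi, so green may never fall to background. Spread varies between constructs and labs, so image a few sorted carriers to see which nuclei remain bright.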